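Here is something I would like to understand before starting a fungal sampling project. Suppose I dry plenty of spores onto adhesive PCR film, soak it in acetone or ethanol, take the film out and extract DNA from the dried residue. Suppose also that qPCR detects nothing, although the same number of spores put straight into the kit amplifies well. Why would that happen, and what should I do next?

That procedure can lose the whole signal, and the cause is unknown. The solvent may interact with the glue and upset purification, or the spores may remain on the film or tube wall. A negative reading cannot distinguish these guesses.

You can avoid both possibilities by omitting the solvent and bead-beating the film in lysis solution. This can give roughly film-free yields for Aspergillus and Talaromyces dried onto Microseal 'B' and extracted with PowerSoil Pro. Evidence for both the loss and the remedy is limited. It does not extend to every adhesive, including ones that survive beating apparently unchanged.

Test yours before collecting samples. Using about 10,000 spores each, run triplicates of beaten film, soaked film and spores alone, plus a blank film. Put known DNA into an aliquot of every extract. If it comes up late, dilute or clean that extract and repeat the assay.

Adopt direct beating if it comes within about twofold of spores alone and does so again at your expected load. If recovery stays low without inhibition, change the adhesive or lysis conditions.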